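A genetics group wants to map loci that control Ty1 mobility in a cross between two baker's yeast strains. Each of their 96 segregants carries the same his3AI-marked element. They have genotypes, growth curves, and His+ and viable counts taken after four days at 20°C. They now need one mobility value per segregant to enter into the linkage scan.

Measure the segregants again, harvesting each in mid-exponential phase after equal doublings and plating without outgrowth. The reason follows from how His+ cells accumulate.

In a simple model, each doubling adds a fraction μ of new His+ cells and retains a proportion w of the existing frequency:

f(next) ≈ w × f + μ.

Starting from zero, after g = log2(final/initial viable density) doublings,

f ≈ μ(1 − w^g)/(1 − w).

This becomes the familiar cumulative record, μg, only as w approaches one. Yet His+ frequency declines during regrowth, possibly because Ty1 activity costs fitness. Dividing by g therefore cannot be relied on to correct unequal growth, so g must be matched.

The formula also assumes constant conditions. Entering stationary phase can depress apparent rates roughly sixfold, depending on background, so a fixed harvest day could make growth loci look like mobility loci.

Schedule each harvest at lag + g × doubling time, with g near eleven, confirm the density, and map the log apparent rates. Matching g does not equalize w, so compare retention between allele groups at any peak. Measure frequencies before and after regrowth at 30°C, where μ is negligible and w = (after/before)^(1/g).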